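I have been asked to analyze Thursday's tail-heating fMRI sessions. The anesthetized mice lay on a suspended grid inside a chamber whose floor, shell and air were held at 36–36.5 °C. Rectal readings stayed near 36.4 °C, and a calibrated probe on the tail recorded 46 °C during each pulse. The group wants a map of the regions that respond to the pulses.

My first question is whether the periods between pulses count as rest. They might not when a heated floor alone supports a mouse in cool air. All the missing heat then enters through a small area of belly, and that contact can become hot enough to excite nociceptors despite an ordinary rectal reading.

These animals were on a grid, though, with everything around them at about core temperature. They lost little heat, and no warming surface came near the 40–42 °C at which heat nociceptors begin firing. Nothing here could create a hot patch underneath, so I have no reason to reconstruct the setup or qualify the baseline on that account.

I will run the standard analysis. That means correcting motion, registering the images, and fitting the pulse timing convolved with a suitable mouse hemodynamic response. Each animal's pulse-versus-rest estimate goes into the group map, with correction for multiple comparisons. In the methods I will give the chamber and rectal temperatures and quote the stimulus as 46 °C at the skin.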